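When you use neuronal RNAi in Drosophila to test whether a gene affects AMPK phosphorylation, it is natural to credit any rise over driver-only flies to the knockdown. But a hairpin against a C. elegans gene, with no fly target, also raises phospho-AMPK when driven by nSyb-Gal4. So do hairpins against assorted fly genes, including Prps, CG42271 and raskol. On western blots of adult male heads normalized to tubulin, expect such control hairpins to give roughly two to three times the driver-only signal, sometimes a little less.

The trigger is Gal4-driven expression of the construct. The rise needs no intended target, and an undriven hairpin does not produce it. Activation of the RNAi machinery is a possible but unproven explanation, as strong expression of any UAS transgene might do the same. The steps leading to higher phospho-AMPK are unknown.

Driver-only and undriven controls express no hairpin, so they cannot reveal that a rise is nonspecific. A second hairpin against your gene can reproduce the artifact, and qPCR shows only that the transcript fell.

A driven non-targeting hairpin works to expose the effect:

1. Cross your driver to a hairpin with no fly target, matching the genetic background where possible.
2. Add two or three driven hairpins against unrelated genes to gauge the spread between lines, though these may have real effects of their own.
3. Blot these alongside your knockdown, driver-only and undriven flies, and compare the knockdown directly with the non-targeting hairpin.

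A rise within the control spread neither supports nor excludes a role for your gene. Some knockdowns, including CaMKII, Cam and Aldo, raise the signal about three- to sevenfold. A rise clearly above your own controls is probably gene-specific, and an RNAi-resistant rescue is one way to test that.

The artifact is known in the heads of young adult males with nSyb-Gal4. It isn't established for other drivers, tissues, ages, females, GFP or luciferase hairpins, phospho-to-total AMPK ratios or other signaling pathways, so don't assume they are free of it. Not every driven hairpin alters metabolic rate or seizure susceptibility, but that doesn't clear those assays. The usual controls remain right for detecting effects of the driver or insertion alone.

To check your own setup, blot about six samples each of driver-only flies, the driven non-targeting hairpin and driven UAS-GFP or UAS-lacZ. The non-hairpin transgene shows whether overexpression and Gal4-driven CRISPR experiments also need a driven neutral control.

Credit a phospho-AMPK rise after RNAi to your gene only when it clearly exceeds the level in flies expressing a non-targeting hairpin from the same driver.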